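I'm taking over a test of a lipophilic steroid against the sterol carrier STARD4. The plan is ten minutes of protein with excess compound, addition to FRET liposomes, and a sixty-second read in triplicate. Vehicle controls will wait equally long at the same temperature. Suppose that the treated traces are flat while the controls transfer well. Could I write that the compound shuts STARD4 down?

Protein dying during the wait wouldn't explain it, because the controls wait too. I'm less comfortable with taking a brief measurement just after changing the inhibitor's surroundings. A fat-soluble molecule that has had only a protein to cling to may shift into lipid when lipid appears, and a short observation can finish before the protein is released. My sixty seconds might lie wholly within that interval. I'd then be calling a modest inhibitor a complete one.

That is the trap with Aster domains. After preincubation with excess steroid they stall, for longer at higher doses, and then transfer rapidly, probably as steroid moves into the liposomes. Initial rates therefore overstate the sustained effect. Putting steroid with liposomes first nearly removes the stall, and neither order inhibits fully.

I don't know that STARD4 does the same, but a flat minute would only show inhibition during that minute. I'll read several doses every ten seconds for at least ten minutes, continuing while any trace is flat or accelerating. Alongside, I'll give compound and liposomes two minutes together before adding protein, with final concentrations matched. I'll claim a shutdown only if both sets stay flat.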